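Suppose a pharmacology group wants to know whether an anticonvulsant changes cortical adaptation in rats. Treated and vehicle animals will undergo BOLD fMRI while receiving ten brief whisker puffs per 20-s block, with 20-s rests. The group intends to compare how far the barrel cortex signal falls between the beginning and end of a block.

**1. How does a block timecourse arise?**

Each puff evokes a peak and then an undershoot, and successive responses overlap. In a linear model, the undershoots pile up and depress the plateau while largely sparing the first peak. Shallower undershoots thus give a smaller fall with no adaptation at all. In rats, this is something to anticipate and check.

**2. What should be measured?**

Express the signal as percent change from the mean at −4, −2 and 0 s relative to block onset. Start with averages over 4–6 s for the transient, 12–20 s for the plateau and 26–30 s for the post-block offset. Adjust these on the timecourse pooled over all animals, since rodent responses are usually faster. Compare treatments with confidence intervals.

**3. When is an adaptation claim reasonable?**

It needs similar transients and a plateau difference among animals with similar offsets. If offsets differ by treatment, offset-matched subsets are a sensible first attempt, though they may not remove the bias. Report a likely drug effect on adaptation only when those conditions hold.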